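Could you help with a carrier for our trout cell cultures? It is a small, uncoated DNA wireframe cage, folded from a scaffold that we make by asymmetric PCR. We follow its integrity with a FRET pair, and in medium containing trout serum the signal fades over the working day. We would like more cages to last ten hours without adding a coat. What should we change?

Remake the scaffold with 15–20% α-thio-dNTPs, whose phosphorothioate linkages resist nucleases. For 20%, use 160 µM normal and 40 µM thio nucleotide for each base. Resist going higher just because the PCR still works. Folding gives out first, suffering at 35% and becoming poor at 50%, and misfolded cages degrade readily. Extra staples are unlikely to help. In mouse serum, expect roughly twice as many intact cages at ten hours. That may not carry over to trout, so compare nearby levels with an unmodified control, choosing by microscopy and survival.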